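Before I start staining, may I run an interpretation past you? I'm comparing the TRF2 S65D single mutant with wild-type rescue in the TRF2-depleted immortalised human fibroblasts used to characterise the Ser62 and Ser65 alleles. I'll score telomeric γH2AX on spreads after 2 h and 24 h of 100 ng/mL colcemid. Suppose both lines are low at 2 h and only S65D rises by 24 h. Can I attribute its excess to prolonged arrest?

Yes, use the 2 h baseline and assign the later excess to prolonged arrest. That baseline misleads with Ser62 mutants, which show early metaphase foci in these fibroblasts even though their interphase telomeres are protected. Your allele is S65D alone, and in this system it matches wild-type rescue both in interphase nuclei and at 2 h, so the usual reading holds.

Compare the two lines at each time, expecting overexpressed wild type to suppress the late rise. Show both counts along with the increase, and go ahead with your staining.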